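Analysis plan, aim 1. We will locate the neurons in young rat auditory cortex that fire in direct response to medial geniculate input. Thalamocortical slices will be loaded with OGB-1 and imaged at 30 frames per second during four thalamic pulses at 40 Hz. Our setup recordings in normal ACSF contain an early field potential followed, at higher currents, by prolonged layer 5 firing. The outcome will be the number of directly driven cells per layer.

The prolonged firing signals UP states, network bursts whose spikes imaging cannot distinguish from direct ones. These can start at lower currents than direct spiking, so weakening the stimulus risks losing our targets. That ordering rests on limited mouse evidence, and we will check it with an intensity series.

For each slice, we will select a current that reliably evokes UP states in normal ACSF but none in high-divalent ACSF (4 mM CaCl₂, 4.2 mM MgCl₂, no phosphate or sulfate). We will map in the latter after verifying that the early field potential is unchanged.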